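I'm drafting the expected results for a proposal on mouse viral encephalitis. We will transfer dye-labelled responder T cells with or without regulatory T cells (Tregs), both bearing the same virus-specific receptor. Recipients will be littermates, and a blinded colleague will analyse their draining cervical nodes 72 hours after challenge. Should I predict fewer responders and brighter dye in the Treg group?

The common doubt is whether enough Tregs will recognise the antigen, but the shared receptor answers that. I would think instead about taking one snapshot of a population that is being added to and drained at once. A treatment that touches both processes can push the total either way. Drugs that stimulate autophagy, the cell's recycling system, can lower its marker LC3 in highly active cells, because they speed its clearance more than its formation.

Yours seems to be the mirror image, with formation and clearance both slowed. Responders form by division and are cleared from the node by migration. At 72 hours, controls are already losing divided cells, so the Treg group may well show more responders and dimmer dye. Your prediction could fail with perfectly good Tregs.

Write that antigen-specific Tregs appear both to retain divided responders and to restrain division, although retention is inferred only from where the cells are found. Then propose harvests on days 3, 4 and 5, with at least three to five mice per group per day, and absolute counts and dye profiles from node, spleen and brain. Predict node counts that may swing either way, less dye dilution with Tregs from day 4, and fewer responders reaching spleen and brain throughout.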